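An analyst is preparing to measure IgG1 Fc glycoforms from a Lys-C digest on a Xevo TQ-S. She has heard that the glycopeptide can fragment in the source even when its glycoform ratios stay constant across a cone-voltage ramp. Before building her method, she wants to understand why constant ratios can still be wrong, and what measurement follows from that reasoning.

Suppose that a fraction F of N parent ions loses one sialic acid. With equal responses, the parent area P is proportional to N(1 − F) and the coeluting fragment area D to NF, so F = D/(D + P).

Any constant F gives constant ratios, however large it is. Here F barely changes during cone and offset tuning, but falls with lower desolvation temperature, gas flow and, less strongly, capillary voltage. That pattern alone doesn't establish the molecular mechanism.

She should resolve the native smaller form, measure F, and optimize those three settings together while preserving P.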